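A genome analyst who finds a plasmid in neither the assembled sequences nor the assembly graph will assume that the bacterium lacks it. But both emerge from one assembly process, which can lose a whole plasmid that the raw reads contain, possibly because graph cleaning removes sequences of unusual abundance.

A toxicologist may be similarly reassured when airway cilia show both a good beat frequency and plenty of moving area. Both are calculated from the same pixel changes, and can persist in largely dead tissue, perhaps because loose cells move. Neither scientist has a second measurement capable of exposing the first one's mistake.

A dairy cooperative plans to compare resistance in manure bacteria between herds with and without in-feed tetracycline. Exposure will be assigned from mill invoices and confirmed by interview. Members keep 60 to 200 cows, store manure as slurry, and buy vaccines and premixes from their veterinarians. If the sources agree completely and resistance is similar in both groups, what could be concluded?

Here "unexposed" corresponds to the absent plasmid, and invoices and interviews to the paired readouts. A veterinarian's premix bypasses the mill and can also go unreported, placing a treated herd among the controls. That would tend to shrink a real difference and make the drug look inconsequential. Unlike raw reads, however, mill records never held the missing information, so reanalysis cannot recover it.

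No absence of effect can yet be claimed. The agreed list of users is a minimum, and on sparse evidence may omit about half. Collect each herd's veterinary prescriptions and sales, establish which prescriptions were filled and where, and ask whether purchased products were actually fed. Remove herds with such purchases from the unexposed group, then repeat the comparison.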